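## Bubbles and shrinking lesions

In carcinoma monolayers electroporated between needle electrodes, lethal trains of unipolar pulses lasting 100 µs or longer make a thin cathode bubble intensely. Propidium-stained lesions peak at 2–4 hours, then either shrink or stay unchanged through 24 hours. If you estimate lethal thresholds by matching lesion borders to a simulated field, thin needles therefore add gas that the simulation omits, and next-day staining can raise the apparent threshold.

The bubbles likely distort the field, though this isn't established. Lesions may shrink because dead cells detach and survivors move in. Alternatively, some stained cells may be alive and reseal later, in which case staining at 2–4 hours underestimates the lethal threshold.

## Widen the cathode and stain early

1. For pulses of 100 µs to 1 ms, use hollow stainless steel electrodes: a 1.2-mm cathode and a 0.5-mm anode, 2.2 mm apart between centers. Widening the cathode eliminates the bubbling.
2. Simulate the field at 1 V for your actual geometry.
3. Pulse separate wells at two voltages that put the border 0.3–1 mm from the anode.
4. Stain with 75 µM propidium 2–4 hours after pulsing to capture the largest lesion.
5. Measure from the anode center to the border, perpendicular to the line joining the electrodes. Multiply the simulated field there by your voltage to get the threshold.

These voltage choices and this measuring position are workable, but not shown to be better than others.

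## Check your electrodes and timing

Results differ between labs, so check your setup. Run your highest-charge train with thin and wide cathodes, watching for gas. Stain separate replicate wells at 2–4 and 24 hours alongside unpulsed controls, and compare thresholds using each geometry's own simulation.

If gas persists, try widening further or delivering less charge. If lesions shrink beyond well-to-well scatter, stain early and confirm death with an independent viability assay. If they grow, stain later. This check reveals whether lesions shrink, but not why.

## When thin needles and late staining suffice

This guidance comes from one mouse colon carcinoma line in medium with 25 mM HEPES, and the staining window covers pulses of 0.5–300 µs. It isn't established for other lines, other media, tissue or long bipolar pulses.

Identical 0.5-mm needles are fine for bubble-free pulses of 10 µs or less. Next-day staining is fine when your early and late borders match.

By default, use the wide cathode for long pulses and stain at 2–4 hours, adjusting as your check indicates.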